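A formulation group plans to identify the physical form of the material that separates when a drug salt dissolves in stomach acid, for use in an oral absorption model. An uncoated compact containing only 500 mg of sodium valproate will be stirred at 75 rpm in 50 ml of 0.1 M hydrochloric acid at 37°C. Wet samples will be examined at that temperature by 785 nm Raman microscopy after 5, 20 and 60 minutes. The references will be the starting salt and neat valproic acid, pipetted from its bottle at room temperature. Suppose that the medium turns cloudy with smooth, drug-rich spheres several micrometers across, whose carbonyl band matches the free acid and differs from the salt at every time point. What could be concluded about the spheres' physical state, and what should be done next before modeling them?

My first thought is an amorphous, drug-rich phase that might later crystallize, but I should check what this mixture can actually form.

The compact supplies 500 mg ÷ 166.2 mg/mmol = 3.0 mmol of valproate, against 50 ml × 0.1 mmol/ml = 5.0 mmol of acid. That leaves (5.0 − 3.0) mmol ÷ 50 ml = 0.04 M acid, keeping the pH far below the pKa of about 4.8. I therefore get 3.0 mmol × 144.2 mg/mmol ÷ 50 ml = 8.7 mg/ml of free acid, well above its solubility of roughly 1 to 2 mg/ml. Most must separate.

A matching carbonyl band tells me the chemical species, but would not alone distinguish liquid from glass. The reference settles that: valproic acid was pipetted at room temperature. It is a stable liquid there, so at 37°C it is above its melting point, and taking up a little water should not solidify it. I have no reason to expect a glass or delayed crystallization.

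Could the spheres be a solid acid-salt complex, or aggregates of the soap-like anion? Either might form briefly beside the dissolving compact, but neither should survive the excess hydrochloric acid, and the band matches free acid throughout. Could the laser or sampling have melted a solid? The samples stay wet at 37°C, where the acid needs no extra heat to be liquid. There are also no excipients to form spheres of their own.

I conclude, with high confidence, that these are liquid droplets of valproic acid, presumably saturated with water. I expect them to coalesce or cream, and to dissolve on dilution or at intestinal pH. No further physical-form experiment is needed. I would go straight to modeling them as an oil in equilibrium with a saturated aqueous solution, using the observed droplet size as a starting value and including no crystallization step.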